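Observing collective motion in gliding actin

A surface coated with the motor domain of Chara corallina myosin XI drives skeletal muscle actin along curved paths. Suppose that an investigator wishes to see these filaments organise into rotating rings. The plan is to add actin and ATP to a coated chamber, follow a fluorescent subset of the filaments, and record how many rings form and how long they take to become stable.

Most people would first pack the surface with actin and add still more if rings failed to appear. That helps only when filaments are too sparse to interact. A heavily loaded surface favours streams, so a capable motor can seem unable to make rings. Stable rings need about ten minutes at 15 filaments/µm², whereas three to five times that density yields fewer rings and stretches the wait to twenty or thirty minutes.

Begin with dilute actin and increase the myosin loading until the curvature of individual paths stops rising. Using that myosin loading, bind 2.4 µM filamentous actin containing a trace of labelled filaments. Leave out methylcellulose, which destabilises rings at 0.5% or more. Wash without ATP and calculate the surface density as N/(A × f), where N is the labelled count, A is the area and f is the labelled fraction. Aim for about 15 filaments/µm².

Add ATP, record for 15–20 minutes, and score stationary, rotating rings after the tenth minute. Where streams persist, prepare the next chamber with less actin.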